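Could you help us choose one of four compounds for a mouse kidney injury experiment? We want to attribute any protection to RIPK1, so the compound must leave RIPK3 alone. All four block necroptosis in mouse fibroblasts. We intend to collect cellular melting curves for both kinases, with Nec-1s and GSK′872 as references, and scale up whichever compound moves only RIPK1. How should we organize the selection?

That rule could send a dual inhibitor into your mice. Even GSK′872, which binds and inhibits purified RIPK3, leaves the cellular RIPK3 curve overlapping with vehicle.

Order recombinant mouse RIPK3 kinase domain before scaling anything up. Titrate all four compounds in a dye-based thermal shift assay with 30 µM GSK′872 as the control, then in an ADP-detection kinase assay with 1 µM GSK′872 defining full inhibition. Advance a compound that stabilizes cellular RIPK1 but neither shifts nor inhibits purified RIPK3, provided GSK′872 does both in the same runs.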